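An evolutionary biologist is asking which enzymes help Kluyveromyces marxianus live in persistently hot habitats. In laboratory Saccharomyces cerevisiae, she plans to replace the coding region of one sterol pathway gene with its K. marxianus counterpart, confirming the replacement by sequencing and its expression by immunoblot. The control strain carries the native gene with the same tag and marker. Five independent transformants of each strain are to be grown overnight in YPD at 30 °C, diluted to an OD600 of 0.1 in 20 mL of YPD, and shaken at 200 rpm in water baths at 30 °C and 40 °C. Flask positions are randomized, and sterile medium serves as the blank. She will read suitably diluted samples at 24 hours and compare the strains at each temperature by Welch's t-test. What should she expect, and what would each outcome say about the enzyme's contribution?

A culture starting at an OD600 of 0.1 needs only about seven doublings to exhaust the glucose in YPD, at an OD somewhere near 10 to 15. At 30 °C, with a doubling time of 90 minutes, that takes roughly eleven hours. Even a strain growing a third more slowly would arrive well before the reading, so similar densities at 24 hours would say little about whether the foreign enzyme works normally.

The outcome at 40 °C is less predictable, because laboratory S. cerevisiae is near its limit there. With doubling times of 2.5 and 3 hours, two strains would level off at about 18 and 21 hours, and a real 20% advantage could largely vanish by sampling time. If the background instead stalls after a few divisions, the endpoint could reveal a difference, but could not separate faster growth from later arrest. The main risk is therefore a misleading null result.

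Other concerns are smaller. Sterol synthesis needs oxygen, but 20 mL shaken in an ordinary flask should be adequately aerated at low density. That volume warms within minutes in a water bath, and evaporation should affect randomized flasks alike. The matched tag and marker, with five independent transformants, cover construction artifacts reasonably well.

The medium warms quickly, but her question concerns persistent heat, so it also matters how soon the cells reach their long-term state. Enzymes and lipids made at 30 °C might support both strains for a while. Dilution alone would suggest a brief effect, since five doublings leave about 3% of that material. Yet a real benefit can stay hidden through one or two daily passages at 40 °C. That finding rests on limited experimental evidence and could not have been calculated, and its cause is unsettled.

To see whether it happens here, she should dilute every lineage back to 0.1 in fresh YPD each day for a week at both temperatures, continuing if densities still drift. She should then compare the strains using one mean per lineage from the final three passages. A first-day tie decides nothing. A sustained advantage confined to 40 °C supports a role in heat, whereas a similar gain or loss at both temperatures indicates a general effect. A stable tie leaves its role in K. marxianus open.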